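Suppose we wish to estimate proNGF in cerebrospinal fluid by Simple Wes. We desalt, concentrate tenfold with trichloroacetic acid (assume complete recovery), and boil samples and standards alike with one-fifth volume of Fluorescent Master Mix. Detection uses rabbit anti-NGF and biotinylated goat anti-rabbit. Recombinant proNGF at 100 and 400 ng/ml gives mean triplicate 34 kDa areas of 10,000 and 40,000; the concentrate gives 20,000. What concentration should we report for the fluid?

Let's follow a proNGF molecule from the fluid to the capillary. While it waits and is desalted, it could be cleaved to mature NGF, but cerebrospinal fluid has modest protease activity, and ordinary cold handling should limit that loss. Trichloroacetic acid then unfolds and precipitates it, largely stopping proteolysis, and we are assuming complete recovery. Losing its native fold matters little, because it is next boiled in denaturing mix, just as the standard is. Both reach the antibody as unfolded chains, and migration at 34 kDa indicates that the measured molecules still carry their prodomain. Enough residual acid could disturb loading or separation, but a properly redissolved pellet giving a peak at the expected position offers little reason to suspect that.

In the capillary, our molecule is immobilized alongside components of the Fluorescent Master Mix. If either antibody bound those components near 34 kDa, their signal could be counted as proNGF. To matter, that background would need to contribute thousands of area units. Your standards test this, since they contain the same mix and see the same antibodies: quadrupling the concentration exactly quadruples the area, giving a slope of 100 units per ng/ml and an intercept of zero. A constant reagent peak should produce a positive intercept, and even then it would cancel on interpolation between the standards. It is not a credible explanation for the sample's signal.

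The concentrate's area of 20,000 lies within the calibrated range and corresponds to 200 ng/ml. The master mix dilutes samples and standards equally, so it needs no further correction. Dividing by the tenfold concentration factor, you should report about 20 ng/ml proNGF in the original cerebrospinal fluid.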